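Flow cytometry is meant to tell cells apart by their surface proteins. To count natural killer cells, one normally rejects anything bearing the T cell marker CD3. Yet killer cells cultured with activated T cells collect CD3 on contact, and are wrongly thrown out. The marker is real, but the cell it stands for is elsewhere.

Any identifier that survives separation from its owner can deceive in this way, since it reflects the past as well as the present.

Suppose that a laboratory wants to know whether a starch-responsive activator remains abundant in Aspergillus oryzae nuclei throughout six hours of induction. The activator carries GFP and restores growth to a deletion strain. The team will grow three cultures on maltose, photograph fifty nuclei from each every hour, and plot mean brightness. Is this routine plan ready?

GFP stands for the activator as CD3 stands for a T cell. Here the separation would come through breakdown, because GFP resists proteases that destroy its partner. A flat curve could then be reported as persistence while the factor dwindles.

In another fungus, Trichoderma reesei, leftover GFP apparently stays in the nucleus, so even dark cytoplasm offers no reassurance. Whether this Aspergillus fusion behaves likewise is only a suspicion, but the plan needs a test that distinguishes the two forms by size.

Freeze biomass with every set of photographs, and extract it cold with protease inhibitors. Run an anti-GFP Western blot covering the full-length fusion down to free GFP, about 27 kDa. If nearly all the signal stays full-length, brightness is a reasonable proxy. Otherwise, quantify the full-length band, using nuclear fractions to establish nuclear amounts.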